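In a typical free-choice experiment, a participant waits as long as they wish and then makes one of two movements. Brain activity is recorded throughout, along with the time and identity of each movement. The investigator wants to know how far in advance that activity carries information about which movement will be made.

Choose analysis windows without reference to the movement. The reason follows from how epochs get selected.

Suppose activity wanders between two boundaries, and movement occurs only when it touches one while a rare, independent gate is open. Activity forgets its position many times during a wait, so it says almost nothing about the next choice. Yet every left movement starts at the left boundary, making aligned decoding perfect at time zero. Slightly earlier, activity must have been nearby. Accuracy therefore fades backward over a few relaxation times. Permuting labels merely confirms that the selected epochs differ.

Forecasting must also count the visits that produced nothing. Hence, cut past-only windows S at regular times, and label the outcome R as left, right or nothing within each horizon. Estimate I = H(R) − H(R|S), where H is entropy, as the held-out log loss saved by using S, at natural class frequencies. Score choice and timing separately.

The same construction supplies the null for an aligned curve: simulate the fitted dynamics with a rate-matched random gate and decode identically. This theoretical argument leaves real prediction possible, and the forward test checks for it.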